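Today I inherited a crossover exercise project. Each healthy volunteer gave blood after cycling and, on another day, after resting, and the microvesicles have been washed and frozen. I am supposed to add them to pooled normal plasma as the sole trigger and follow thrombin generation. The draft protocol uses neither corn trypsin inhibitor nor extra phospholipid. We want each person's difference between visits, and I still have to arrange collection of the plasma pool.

Pairing will not rescue an unmeasurable resting sample. Even with those two omissions, tissue factor pathway inhibitor will damp weak vesicles, leaving unfinished curves whose scatter could swamp the exercise effect.

I will therefore preincubate the pool with antibodies blocking that inhibitor for 15 minutes at 37°C, titrating from 100 µg/mL, and treat calibrator plasma identically. I will collect it in low-contact-activation citrate tubes to keep blanks flat. Tube choice has thinner support, so before running the pairs I will check that treated blanks stay flat for 90 minutes and resting curves finish.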